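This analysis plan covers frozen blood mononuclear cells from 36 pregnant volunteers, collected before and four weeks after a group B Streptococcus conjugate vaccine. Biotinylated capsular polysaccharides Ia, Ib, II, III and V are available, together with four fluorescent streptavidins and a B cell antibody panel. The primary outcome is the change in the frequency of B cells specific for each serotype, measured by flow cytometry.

**Rationale.** The terminal α2,3-linked sialic acid on these capsules attracts some B cells, apparently through Siglecs. Being B cells that bind the polysaccharide itself, they survive dump, decoy and dual-colour gates. Keeping them can inflate the outcome, while merely discarding them may lose specific cells. All primary measurements will therefore use Siglec-9 blocking and exact-pair gating.

**Probes.** Four fluorochromes give 4 × 3 ÷ 2 = 6 pairs, one per serotype and one left empty. We will build each colour separately, adding streptavidin gradually to a 4:1 polysaccharide-to-streptavidin molar ratio. Probes will be quenched with 28 µM biotin and cleared at 2,500 × g for five minutes.

**Staining, on ice.**

1. Cells will receive viability dye and Fc block in PBS for 20 minutes, then a wash in buffer (PBS, 0.5% BSA, 2 mM EDTA).
2. Surface antibodies will follow for 20 minutes, then another wash.
3. **Unlabelled anti-Siglec-9 will be applied at 10 µg/mL** for 15–20 minutes and left in. This timing is provisional.
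4. After reserving a no-multimer control, we will add multimers, titrated around 2.5 µg/mL, for 30 minutes and wash.

**Outcome.** A live B cell will count only if it carries both assigned colours and neither of the others. We will compare each participant's counts per 100,000 B cells between visits. Cross-reactive cells, some possibly genuine, will be tabulated separately. The empty pair will set the detection limit, which may reach about one per 100,000.

**Validation.** Support for the block is thin, so no correction factor will be assumed. In aliquots stained with and without it, cross-reactivity should decrease while single-serotype populations remain. Unmodified polysaccharide, at 100 µg/mL for 30 minutes beforehand, should suppress only its own serotype. A mismatched polysaccharide will control for competition at Siglecs. Antiserum-coated beads must bind only their corresponding probe.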